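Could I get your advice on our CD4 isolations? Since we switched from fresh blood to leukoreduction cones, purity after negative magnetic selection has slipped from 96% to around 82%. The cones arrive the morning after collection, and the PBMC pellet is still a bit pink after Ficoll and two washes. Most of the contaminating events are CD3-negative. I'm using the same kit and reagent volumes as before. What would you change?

I'd remove the residual red cells before selection and check that you aren't overloading the kit. The pink pellet makes red cells the leading suspect, followed by granulocytes, which become less dense during overnight storage and settle with the PBMCs. Cones also yield far more cells, often with plenty of monocytes, so your old reagent volumes may be insufficient.

To tell these apart, stain the input and product for CD45, CD235a, CD3, CD4, CD14, CD66b and viability. CD45-negative, CD235a-positive events are red cells, while tiny events negative for both are probably platelets or debris. CD66b identifies granulocytes, and a mixture of leftover monocytes and other leukocytes suggests overload. If purity returns to about 96% within live CD45-positive singlets, the selection itself is working.

For the next cone, dilute the contents to about 80 to 100 mL in PBS with 2 mM EDTA and split across three or four Ficoll tubes. Spin at 400 g for 30 minutes at room temperature with the brake off, and collect the interface sparingly. If the pellet is pink, use ACK for three to five minutes and wash promptly. Add a ten-minute spin at 120 to 200 g to remove platelets.

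Then count nucleated cells using acridine orange/propidium iodide or Türk's solution, so red cells don't distort the number. Take only what you need, adjust to the kit's specified concentration, and scale both cocktail and beads accordingly. A second pass on the magnet often helps at a small cost in yield. Comparing lysed and unlysed aliquots, each at the standard and half cell load, will show which change matters.

If granulocytes persist, add CD15 depletion or request same-day cones, and check that shipping is at room temperature. CD4 positive selection is a good fallback if bound antibody is acceptable, though monocytes express some CD4 and may need depleting first.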